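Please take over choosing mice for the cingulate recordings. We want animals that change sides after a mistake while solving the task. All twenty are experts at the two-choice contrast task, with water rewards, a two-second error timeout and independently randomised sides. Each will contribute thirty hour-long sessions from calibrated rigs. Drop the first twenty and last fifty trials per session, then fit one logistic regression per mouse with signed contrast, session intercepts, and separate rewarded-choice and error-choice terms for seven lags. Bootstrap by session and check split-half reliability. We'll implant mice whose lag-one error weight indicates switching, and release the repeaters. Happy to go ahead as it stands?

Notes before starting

Thirty sessions per mouse should give me plenty of errors, even from experts, so precision is unlikely to limit this. Sides are independently randomised, which means the schedule neither rewards switching nor builds it in through correction trials. Signed contrast handles the current stimulus, and session intercepts absorb day-to-day side preference. Fitting those intercepts can bias a lagged weight slightly, but hardly enough to matter over hundreds of trials.

What bothers me is where an expert's errors come from. Some are honest misses at low contrast. Others arrive in runs when the mouse stops using the stimulus and favours one side for dozens of trials. In such a stretch it gets about half wrong and follows nearly every error with the same choice. If it spends a tenth of its time like that, and otherwise makes ten percent errors, those stretches supply over a third of all its mistakes. That could easily turn a modest tendency to switch while engaged into an overall repeating weight.

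Trimming removes warm-up and satiety, but these bouts also occur mid-session, where a single intercept cannot follow them. Seven lags will soak up some of the persistence, though they cannot represent contrast sensitivity collapsing at the same time. The bootstrap and split halves would not warn me, because a mouse that regularly drifts off will give the same misleading weight in both halves. I could end up selecting for steady engagement and releasing exactly the animals we want.

I won't run the selection as written. I'll fit the same choices with a hidden-state version of the regression, allowing engaged and side-biased states, and choose on the lag-one error weight in the engaged state. As a check, I'll confirm that this fit recovers known switchers from simulated sessions containing biased bouts. Nobody gets released until then. I think it fairly likely that some apparent repeaters will change category, though I can't say how many, and finding out needs no new data.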